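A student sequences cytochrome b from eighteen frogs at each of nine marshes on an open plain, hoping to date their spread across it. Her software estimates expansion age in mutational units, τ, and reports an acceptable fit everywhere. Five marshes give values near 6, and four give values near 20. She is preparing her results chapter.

**1. Were the four marshes colonised earlier?**

They need not have been. The spatial expansion model accommodates only one nonzero peak of pairwise differences. Faced with two, it tends to follow the taller and can still pass. Chance alters which is taller, so one shared history can produce both values. Averaging would date neither event.

**2. What should she examine before interpreting τ?**

She should overlay observed and fitted mismatch curves for each marsh, pool the marshes, and check that the pooled peaks recur locally. She should then run 1,000 spatial coalescent simulations each of one and two expansions, matching her sampling. The means, 95% envelopes and individual runs will show which history resembles her data.

**3. If two expansions are supported, what can she report?**

She can date each peak as mode × g/(2μL), where g is years per generation, μ is mutations per site per generation, and L is sequence length, giving ranges across marshes and rates. The approach is lightly tested, so she should check for secondary contact or old subdivision using haplotype maps and nuclear loci.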